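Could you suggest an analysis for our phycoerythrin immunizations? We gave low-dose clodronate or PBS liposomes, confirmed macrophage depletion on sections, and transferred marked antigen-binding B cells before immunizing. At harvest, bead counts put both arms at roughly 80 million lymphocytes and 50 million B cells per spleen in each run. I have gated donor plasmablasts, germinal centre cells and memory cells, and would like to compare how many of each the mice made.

Go ahead with cells per spleen. That measure becomes hard to interpret when clodronate cuts down the entire B cell compartment, as it can even with an eight-day gap before immunization. Every donor subset may then look poorly primed, and I would express each relative to that spleen's B cells and present the overall loss separately. Your harvest totals match between arms, so that explanation is ruled out.

For each mouse, calculate subset events ÷ bead events × beads added, then divide by the fraction of the spleen stained. Make sure your gates retain CD138-positive cells with dim CD19. Compare the log counts between treatments, with run as a blocking factor, and plot every animal.

Alongside these, show total B cells and each subset's share of donor cells. A fall in both count and share would point to a selective defect.

Reports of B cell loss after clodronate are inconsistent, so keep checking cellularity, particularly if you change the dose or timing.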